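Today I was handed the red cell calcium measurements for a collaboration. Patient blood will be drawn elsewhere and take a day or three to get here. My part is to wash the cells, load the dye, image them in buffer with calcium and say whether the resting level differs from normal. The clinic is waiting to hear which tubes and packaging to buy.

My instinct is warm heparin, to avoid stripping calcium or stalling pumps. But my buffer gives the calcium back, whereas days of warmth would leave me hungry, leaky cells with an artificially high signal. I need to protect their energy supply and membranes. I'll therefore order citrate-phosphate-dextrose-adenine (CPDA) tubes, to be filled fully and sent at 4°C, never frozen, with a healthy control. Reports from other groups are mixed, so I'll first track patient and control samples from fresh to 72 hours and accept only delays with drift well below my expected effect.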